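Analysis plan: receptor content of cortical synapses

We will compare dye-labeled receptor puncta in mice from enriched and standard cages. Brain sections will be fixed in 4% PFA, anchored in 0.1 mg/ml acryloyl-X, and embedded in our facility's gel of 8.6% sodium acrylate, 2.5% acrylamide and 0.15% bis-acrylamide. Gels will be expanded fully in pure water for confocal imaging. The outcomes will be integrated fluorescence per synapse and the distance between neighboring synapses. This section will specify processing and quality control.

All sections will be softened before expansion, as the standard protocol for this gel requires.

Softening can be a needless step when lightly anchored mouse brain is embedded in a high-acrylamide, low-acrylate gel, which expands about twofold in water without visible cracks. Results differ between labs, so even that preparation calls for a test section. Ours is a conventional recipe with much more acrylate, crosslinker and anchor. In such a gel, unsoftened brain typically cracks or deforms in water, which would compromise our distance measurements. The cause of the difference between recipes is unknown, but our choice does not depend on it.

1. We will image a spare section from each housing group before processing, recording landmarks and fluorescence through a defined tissue volume.
2. We will anchor, infiltrate and polymerize these sections according to the facility's protocol.
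3. We will trim the gels and apply that protocol's full softening treatment, at its specified time and temperature.
4. We will wash them in pure water until their size is stable, mount them flat and reimage the same regions.
5. We will inspect for cracks and distortion, and calculate the expansion factor as landmark distance after expansion divided by distance before, checking agreement across positions and directions.
6. We will assess dye retention from background-subtracted fluorescence summed through matching tissue, since dilution alone dims individual voxels. Weak signal will prompt a review of labeling and imaging.
7. If a spare is damaged, we will hold the study sections, review recipe, fixation and thickness, and pilot any change.
8. For the comparison, we will segment puncta blind to housing, sum their background-subtracted intensities, correct distances for each gel's expansion and summarize by animal.

Once the spares are intact, evenly expanded and bright enough to measure, both groups will receive identical standard softening and full expansion in water.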